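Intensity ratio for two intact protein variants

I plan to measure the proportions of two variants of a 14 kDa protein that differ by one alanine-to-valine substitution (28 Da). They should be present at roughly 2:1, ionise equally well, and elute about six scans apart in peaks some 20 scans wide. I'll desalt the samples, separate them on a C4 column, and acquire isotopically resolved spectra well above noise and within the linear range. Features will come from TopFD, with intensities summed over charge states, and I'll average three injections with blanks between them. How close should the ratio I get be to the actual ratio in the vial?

Let's draw the two signals in time and mass. Peaks 20 scans wide and six scans apart overlap considerably, so we should ask whether TopFD could merge them or miss one. At 14 kDa, each isotope envelope is roughly 7 Da wide at half height, with nearly all its signal within about 15 Da. Our envelopes sit 28 Da apart, which is about 2.8 m/z at charge 10. They would need to be within a few daltons to be seriously confused. With resolved isotopes, strong signals and only a twofold abundance difference, we should get two distinct features.

Next we can ask whether anything from one variant lands on the other. A sodium adduct of the lighter protein at +22 Da, or double oxidation at +32 Da, would partly overlap the heavier envelope. To move the ratio by 10%, the misassigned signal would need to be roughly 5 to 20% of the lighter protein, depending on which variant is more abundant. That is unlikely after desalting and C4 separation of a well-handled sample. Equal ionisation, linear response and summing over charge states take care of the main remaining biases.

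We should therefore expect a ratio close to the one in the vial, within roughly 5 to 10%, so a true 2:1 should read about 1.8 to 2.2. The small remaining error will come mostly from integration boundaries and weak charge states. We can go ahead as planned, counting any split features or one-dalton misassignments with their proper variant.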